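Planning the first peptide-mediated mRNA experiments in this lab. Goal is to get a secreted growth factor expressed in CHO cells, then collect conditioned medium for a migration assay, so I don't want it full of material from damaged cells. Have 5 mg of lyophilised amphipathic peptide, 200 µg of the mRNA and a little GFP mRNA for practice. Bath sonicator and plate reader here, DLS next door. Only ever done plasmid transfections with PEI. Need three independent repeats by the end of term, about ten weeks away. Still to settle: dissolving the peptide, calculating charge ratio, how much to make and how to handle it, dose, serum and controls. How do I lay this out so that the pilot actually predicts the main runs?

Run the pilot exactly as the main experiment, with the same mixing volume, plates, timings and frozen stocks. Make complexes fresh each time, since stored ones can become gentler and a pilot on leftovers could underestimate toxicity.

1. Dissolve the peptide as the supplier directs, typically at 1 mg/mL in nuclease-free water, sonicating briefly if cloudy. Correct for net peptide content. Freeze single-use aliquots, with mRNA at −80 °C.
2. For charge ratio, divide nmol peptide times net charge by nmol phosphate (about 3 per µg RNA).
3. Add mRNA to peptide in an equal volume of 5% glucose, mix promptly, wait 30 minutes and bath sonicate for five. Make 20% extra and check by DLS.
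4. In weeks 1 to 3, test ratios of 2, 5 and 10 at 0.25, 0.5 and 1 µg per well in 24-well plates at 70 to 80% confluence. Practise with GFP, then confirm growth factor secretion by ELISA. Reserve 120 µg for repeats.
5. Transfect serum-free for four hours, wash, then collect for 24 hours in low-serum migration medium. Spin and freeze aliquots. Choose the lowest effective dose with LDH near untreated levels.
6. Include untreated, peptide-only and GFP conditioned media, plus recombinant factor. Pilot migration by week 4.

Run repeats in weeks 5 to 8, leaving two spare. If expression needs toxic doses, switch to an mRNA lipid reagent, or try complexes mixed in week 1 and kept a month at 4 °C. Ageing may not help your peptide or cells, so compare LDH and secretion against fresh complexes on one plate, and match ages across repeats.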